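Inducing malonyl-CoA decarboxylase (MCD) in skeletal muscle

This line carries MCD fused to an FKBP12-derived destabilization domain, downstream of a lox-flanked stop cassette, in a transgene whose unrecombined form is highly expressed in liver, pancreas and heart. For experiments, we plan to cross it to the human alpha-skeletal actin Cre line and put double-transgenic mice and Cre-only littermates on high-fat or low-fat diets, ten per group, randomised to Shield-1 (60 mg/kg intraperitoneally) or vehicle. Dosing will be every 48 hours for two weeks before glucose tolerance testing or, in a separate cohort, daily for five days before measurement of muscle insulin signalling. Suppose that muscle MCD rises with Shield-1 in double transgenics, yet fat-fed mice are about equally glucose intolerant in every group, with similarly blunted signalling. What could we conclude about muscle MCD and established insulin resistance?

Shield-1 reaches the whole body, so a leaky stop cassette or stray Cre activity could allow MCD induction in liver, pancreas or heart. That would matter if an improvement had to be assigned to muscle, but here there is none. To hide a real benefit, leakage would have to cancel it almost exactly in both glucose tolerance and muscle signalling, under two dosing schedules. This is implausible, particularly as extra hepatic MCD should favour fat oxidation and, if anything, help. Since muscle MCD did rise, we could conclude that this degree of induction is insufficient to appreciably reverse established glucose intolerance within two weeks or restore muscle insulin signalling within five days.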